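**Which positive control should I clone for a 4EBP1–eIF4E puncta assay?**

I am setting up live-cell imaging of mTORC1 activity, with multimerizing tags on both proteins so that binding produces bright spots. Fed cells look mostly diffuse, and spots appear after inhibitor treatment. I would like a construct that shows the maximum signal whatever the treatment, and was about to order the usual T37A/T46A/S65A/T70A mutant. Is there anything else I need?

Order 4EBP1 with all of its serines and threonines changed to alanine. With only those four substitutions, this reporter still gains spots upon mTORC1 inhibition, so it understates the maximum and can reject real inhibitors in a counter-screen. The extra sites thought responsible are unmapped, making one more guessed mutation unreliable. Swapping RAIP (residues 13–16) for alanines also works, with less supporting evidence.

Not every lab sees the same behavior, so compare your constructs at matched expression after about 12 hours in vehicle or 50 nM Torin1. Your control must score equally high in both.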